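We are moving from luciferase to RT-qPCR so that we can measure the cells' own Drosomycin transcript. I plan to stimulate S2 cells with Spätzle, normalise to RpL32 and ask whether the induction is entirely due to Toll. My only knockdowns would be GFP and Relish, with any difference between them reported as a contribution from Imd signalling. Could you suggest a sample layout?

That comparison could have you reporting Imd signalling where there is none. For the Spätzle-induced Drosomycin luciferase reporter, Relish knockdown lowers activity and Imd knockdown does not, in one S2 stock and possibly others. Reports from different labs conflict, and whether the endogenous transcript follows suit remains open, so your layout should test it.

Prepare triplicate cultures with GFP, MyD88, Imd and Relish dsRNAs, each stimulated and unstimulated. Calculate ΔCt as Drosomycin Ct minus RpL32 Ct, so that a higher value means less transcript. Compared with GFP, MyD88 knockdown should prevent induction and Imd knockdown should preserve it.

Alongside, use cultures without Spätzle to verify that Relish and Imd dsRNAs suppress an Attacin A reporter exposed to heat-killed E. coli for 4 h.

If those controls hold, examine the stimulated Relish samples. Less transcript than with GFP makes Relish unsuitable as a negative control, while an equal amount clears it. Set up all four knockdowns, and base your pathway claim on the MyD88 and Imd samples.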